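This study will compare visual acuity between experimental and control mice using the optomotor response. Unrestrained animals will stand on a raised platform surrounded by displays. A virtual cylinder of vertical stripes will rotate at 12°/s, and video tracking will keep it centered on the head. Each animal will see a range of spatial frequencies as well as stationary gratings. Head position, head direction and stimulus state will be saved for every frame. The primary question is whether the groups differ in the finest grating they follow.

**Stimulus control.** We will deliberately make the cylinder follow the head slowly. Fast recentering enlarges the stripes on one side abruptly and can alarm a mouse much as a looming object does. Its reaction displaces the cylinder again, setting up an oscillation that interrupts following and could lower measured acuity by an unknown amount. Smoothing only enough to remove tracker jitter may leave this cycle intact.

The center will be the mean of the latest N head positions, with the buffer initialized to the first valid position. N will start at 20 for 30 Hz video, scaled to keep the same duration at other rates. Neither stripe rotation nor scored head angles will pass through this filter. We will avoid One Euro filtering and dead zones, which both transmit sudden large movements.

**Tuning before data collection.** Support for this precaution is qualitative, and the starting window is not an established optimum. Live behavior will therefore decide the setting, because dummies and replays cannot be startled. We will inspect head and center traces for abrupt movements that follow one shift and cause another, and extend the window gradually until such bouts cease. It will then be locked for all groups. Any change in software, frame rate or latency will prompt another inspection.

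**Stimulus accuracy.** We will estimate the maximum fractional error in spatial frequency as head-to-center offset divided by screen distance. For example, 10 mm at 250 mm gives a temporary error of about 4%. A platform about 5 cm across will limit excursions.

**Outcome.** The response will be the proportion of frames with head velocity within 9°/s of the stimulus, minus the proportion from stationary trials scored against the same trace. We will fit a logistic to each animal's declining responses and compare half-maximum frequencies between groups. Healthy C57BL/6 controls should peak around 0.2 cycles/degree and reach threshold around 0.4.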